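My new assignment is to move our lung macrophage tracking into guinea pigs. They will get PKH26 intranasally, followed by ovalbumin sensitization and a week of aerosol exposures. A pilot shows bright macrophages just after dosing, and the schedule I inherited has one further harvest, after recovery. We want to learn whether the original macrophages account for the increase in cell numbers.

This schedule skips the days I most need. In allergic mice, dendritic cells can acquire dye temporarily while monocytes and granulocytes show nothing, which could inflate resident counts. I must test whether guinea pigs behave similarly.

I will take three or four labeled animals per ovalbumin and saline group a day after the first and last aerosols, with an exposed, undyed animal for background. Using validated markers, I will identify dendritic cells first, then record their positive count and fraction. If they are stained, I will exclude them more strictly and recalculate. Interstitial macrophage staining simply gets its own baseline.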